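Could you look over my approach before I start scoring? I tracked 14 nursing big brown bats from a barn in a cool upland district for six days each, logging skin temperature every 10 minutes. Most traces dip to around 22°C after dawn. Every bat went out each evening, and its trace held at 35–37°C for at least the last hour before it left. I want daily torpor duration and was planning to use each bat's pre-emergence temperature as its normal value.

Your plan suits these data. A pre-emergence reference causes trouble when bats stay cold for days or depart without registering warm skin. The cutoff then sinks and torpor goes uncounted. Your bats held at 35–37°C before every departure, so you have a reliable warm reference for each one.

Average each bat's pre-emergence readings and subtract a stated margin, such as 3°C. A reference of 36°C then gives a cutoff of 33°C. Draw that line on the trace to confirm that it separates the evening plateaus from the morning dips.

Count torpor whenever at least two readings in a row lie beneath the line. Total those minutes between the final return to the barn and the next emergence, leaving out days with more than an hour missing. Report the daily minimum alongside each total.

The margin is a convention, and skin temperature only approximates core temperature, so see whether margins of 2°C and 4°C change your conclusions. You can go ahead with the reference you chose.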